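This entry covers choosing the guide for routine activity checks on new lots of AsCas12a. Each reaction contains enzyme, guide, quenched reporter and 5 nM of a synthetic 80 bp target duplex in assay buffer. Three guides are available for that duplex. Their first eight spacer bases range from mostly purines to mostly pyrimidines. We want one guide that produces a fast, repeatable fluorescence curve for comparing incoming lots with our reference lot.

Seed composition deserves special attention when a target lies among abundant unrelated DNA. Cas12a then pauses at sites with a PAM and matching seed, and guides can be slowed very unequally even when such sites are equally common. Purine-rich, low-GC seeds generally cope best, and uracil-rich seeds worst. Here the target is the only double-stranded DNA in the well, so that source of delay is absent. Select by ordinary performance in buffer.

1. Confirm that each guide matches the duplex beside a suitable PAM. A design error would otherwise look like poor enzyme activity.

2. Load the reference enzyme with each guide, using identical concentrations and incubation times. Unequal loading would distort the comparison.

3. Run triplicates with 5 nM target, alongside no-target wells for every guide. The replicates show precision, and the blanks reveal reporter cleavage that does not depend on target.

4. Start the reactions together at a fixed temperature and record until they plateau. Read often enough to capture the rise, since a curve that finishes between readings cannot be timed.

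5. Subtract the blanks and find the time to half of the plateau fluorescence. This separates fast and slow guides that would look alike at the endpoint.

6. Choose the guide with the shortest half-time that can be measured repeatably and has a low blank. Keep it even if its seed is rich in pyrimidines, because you have measured its speed under the very conditions in which it will be used. No genomic match count or added background DNA is needed.

7. Freeze single-use aliquots of that guide and duplex, and run the reference enzyme beside every new lot. Comparing half-times on the same plate keeps reagent aging and daily variation from being blamed on the lot.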